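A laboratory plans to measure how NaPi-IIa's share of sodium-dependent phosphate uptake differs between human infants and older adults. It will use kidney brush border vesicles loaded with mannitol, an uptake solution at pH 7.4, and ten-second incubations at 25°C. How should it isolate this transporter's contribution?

The task is to single out one member of a family whose members all produce the same signal. Inhibition is the natural tool, but similar proteins often respond to the same compound, and their effects then merge. Cardiac physiology shows how misleading a drug's label can be: ranolazine should shorten mouse action potentials by blocking late sodium current, but prolongs them, probably because it affects other currents too.

Here the relatives are NaPi-IIb and NaPi-IIc. Both add to uptake, so blocking them inadvertently would enlarge NaPi-IIa's apparent share and could obscure its change with age. The published inhibitor LC-1 does block all three, overstating the human share by roughly 20–40 percentage points.

The laboratory should therefore measure NaPi-IIa with selective BAY-767, running LC-1 alongside. After titrating each up to 100 µM, it should assay triplicates in NaCl and KCl with 1% DMSO. Let V, S and P be the sodium-dependent uptakes with vehicle, BAY-767 and LC-1. If these were 100, 60 and 25 units, NaPi-IIa would carry (V − S)/V, or 40%, NaPi-IIb/c would carry (S − P)/V, or 35%, and non-SLC34 transport would carry the remaining 25%.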